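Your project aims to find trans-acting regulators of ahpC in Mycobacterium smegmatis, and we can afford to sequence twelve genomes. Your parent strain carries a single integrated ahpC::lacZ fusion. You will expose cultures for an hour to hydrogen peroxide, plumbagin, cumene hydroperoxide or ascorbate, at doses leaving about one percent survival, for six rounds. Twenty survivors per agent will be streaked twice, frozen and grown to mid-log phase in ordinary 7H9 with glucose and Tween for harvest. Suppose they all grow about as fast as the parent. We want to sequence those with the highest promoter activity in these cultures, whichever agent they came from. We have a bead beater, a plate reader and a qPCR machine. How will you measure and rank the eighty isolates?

The isolates will be compared after two streakings and fresh growth in ordinary 7H9, so I am looking for heritable differences in unstressed expression. The selecting agents will be long gone, which makes direct interference from plumbagin colour or ascorbate chemistry implausible. Similar growth rates also mean that a stable reporter will be diluted about equally in every strain.

With ONPG, the plate reader measures lost light at 420 nm, whatever causes it. Oxidant survivors could contain extra carotenoid or haem-rich catalase, and cell debris scatters light. Those contributions should stay nearly constant during the reaction, so following the rate in cleared lysate removes them. Native galactosidase activity should be small beside a strongly expressed fusion.

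Selection could also alter the envelope or cause clumping, changing substrate entry and making culture density misleading. Bead beating removes the permeability barrier, and dividing by soluble protein largely corrects for uneven harvest and breakage. I see no strong reason to expect these mutants to change the activity of each LacZ molecule, so running RNA measurements on all eighty would add labour and noise for little gain.

What the enzyme cannot tell me is why more was made. A mutation in the fusion's own promoter, or amplification of the reporter, would look just like a regulatory mutation acting in trans. That could waste genomes, but the native ahpC gene provides an independent witness, since a trans-acting change should raise both.

I will rank all eighty by initial ONPG hydrolysis rate per milligram of soluble protein, using cleared bead-beaten lysates from three independent cultures, diluted into the linear range and expressed relative to the parent on each plate. I am fairly confident this will identify the strongest expressers, though close neighbours may swap places. Before sequencing, I will check the top twenty by RT-qPCR with primers specific to native ahpC, and send the twelve highest-ranked isolates whose native transcript is also raised.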